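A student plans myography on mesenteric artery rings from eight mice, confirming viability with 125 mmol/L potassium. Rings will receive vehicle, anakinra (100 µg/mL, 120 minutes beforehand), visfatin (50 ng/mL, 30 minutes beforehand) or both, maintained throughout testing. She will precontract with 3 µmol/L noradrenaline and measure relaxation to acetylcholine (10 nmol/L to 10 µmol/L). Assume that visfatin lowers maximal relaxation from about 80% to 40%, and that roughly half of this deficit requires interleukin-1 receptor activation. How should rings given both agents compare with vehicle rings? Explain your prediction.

My first question is whether anakinra, a human protein, will really block the receptors in these mouse vessels. At about 17 kDa, 100 µg/mL is roughly 6 µmol/L. It is known to antagonise the mouse interleukin-1 receptor, with affinity in roughly the nanomolar range or better, so I have a margin of a thousandfold or more. Visfatin is only about 1 nmol/L, and any interleukin-1 it releases is probably picomolar. Even a hundredfold loss of anakinra potency would leave most receptors blocked.

Could it arrive too slowly or run out? The wall is a few tens of micrometres thick, and the endothelium faces the open lumen. I would expect a small protein to equilibrate in minutes, well within the 120 allowed. Each millilitre holds about 6 nmol, vastly more than a tiny ring could bind or plausibly degrade, and it remains present throughout testing. Failed blockade therefore looks very unlikely.

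I also wonder whether anakinra could shift relaxation or noradrenaline tone by itself. It has no agonist activity, and healthy rings should have little basal interleukin-1 signalling, so I expect any shift to be small beside a 20-point rescue. Her anakinra-only rings will show this.

I predict that rings given both agents will relax to about 60%, compared with 80% for vehicle and 40% for visfatin alone. Anakinra should remove the receptor-dependent half of the 40-point deficit, leaving them about 20 percentage points below vehicle because the rest of visfatin's effect does not need that receptor.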